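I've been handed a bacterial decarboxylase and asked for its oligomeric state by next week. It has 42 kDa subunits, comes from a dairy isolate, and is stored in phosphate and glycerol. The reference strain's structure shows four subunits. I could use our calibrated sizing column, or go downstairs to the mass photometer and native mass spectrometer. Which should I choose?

The column would give me one coordinate and a favourite explanation. Things of similar effective size merge, and the favourite claims them all. I remember that some oligonucleotide drugs still travel in an albumin-sized plasma peak without albumin, perhaps riding on another protein.

The tetramer is my albumin. A larger, compact or dissociating assembly could occupy its place, and I'd report too few subunits.

I'll go downstairs, since even a tidy match to the crystal can be a hexamer, and one strain-specific cysteine can change the assembly. First I'll check our sequence and compare reduced and unreduced gels. Then I'll do photometry near 100 nM and spectra at 0.2, 2 and 20 µM in volatile buffer, with and without DTT if I see linked dimers.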